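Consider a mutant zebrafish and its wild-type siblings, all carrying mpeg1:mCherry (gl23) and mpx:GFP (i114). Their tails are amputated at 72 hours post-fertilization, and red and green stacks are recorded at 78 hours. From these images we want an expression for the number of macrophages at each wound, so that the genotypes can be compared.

Macrophages make mCherry, giving R red-only cells, some with engulfed green debris. Most neutrophils make only GFP, giving G cells. Other neutrophils also express gl23, giving D cells whose outlines fill with both colors in single slices.

The red total is therefore R + D. It follows that macrophages = red total − D, and neutrophils = G + D.

Using the red total introduces a relative error of [(R + D) − R]/R = D/R, plausibly about a third here. That size is uncertain and could differ by genotype, so count D in every larva.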